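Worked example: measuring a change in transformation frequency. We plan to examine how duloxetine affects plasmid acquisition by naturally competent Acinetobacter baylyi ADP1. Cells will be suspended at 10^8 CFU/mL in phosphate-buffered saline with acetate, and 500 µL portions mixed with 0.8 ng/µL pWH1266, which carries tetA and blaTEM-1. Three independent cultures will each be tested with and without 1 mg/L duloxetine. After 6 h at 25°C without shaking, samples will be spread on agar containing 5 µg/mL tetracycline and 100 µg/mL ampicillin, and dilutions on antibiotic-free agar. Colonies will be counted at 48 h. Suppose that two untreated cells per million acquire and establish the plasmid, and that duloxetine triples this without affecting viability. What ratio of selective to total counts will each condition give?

At 10^8 CFU/mL, two transformants per million cells corresponds to about 200 per mL, and tripling gives 600 per mL. Spreading 100 µL undiluted would yield roughly 20 and 60 colonies, which are countable. Any modest growth on acetate is reflected in the total counts taken at the same time.

The main concern is that colonies might arise without the plasmid. To distort the result, these would need to approach one per million cells. A spontaneous mutant would have to withstand both tetracycline and ampicillin, which act on different targets, and even a single efflux mutation is unlikely to provide enough protection against both at that frequency. Tolerant cells can survive exposure but do not grow into colonies while the drugs remain active. Ampicillin breakdown around true transformants could permit satellites, but tetracycline still suppresses them because TetA exports the drug without destroying it. Background should therefore be negligible beside the expected counts.

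The ratio of selective to total counts, corrected for dilution and plated volume, should be about 2 × 10^-6 without duloxetine and 6 × 10^-6 with it, a threefold increase.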